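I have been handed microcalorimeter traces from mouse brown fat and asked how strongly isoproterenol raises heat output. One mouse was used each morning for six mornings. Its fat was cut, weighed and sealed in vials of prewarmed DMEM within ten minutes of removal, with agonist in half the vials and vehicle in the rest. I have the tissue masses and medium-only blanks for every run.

A fold response depends as much on the basal reading as on the stimulated one, and basal heat in brown fat is sensitive to storage. When explants spend hours on ice awaiting a shared run, the baseline can fall by as much as half while stimulated output survives. That exaggerates the response, and it is why pieces that must wait belong in DMEM at 37 °C.

These pieces went from mouse to warm vial within ten minutes. They were never stored or chilled, so I can analyze them in the ordinary way.

I will leave out the first 45 minutes or so for equilibration and choose a common window before the cumulative curves flatten. Then I will subtract each run's blank and divide by tissue mass. For each mouse, I will divide mean heat per gram with isoproterenol by the mean with vehicle.

My report will give both absolute outputs and the fold response, with a confidence interval across mice. I will read that ratio as the tissue's response to the drug.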